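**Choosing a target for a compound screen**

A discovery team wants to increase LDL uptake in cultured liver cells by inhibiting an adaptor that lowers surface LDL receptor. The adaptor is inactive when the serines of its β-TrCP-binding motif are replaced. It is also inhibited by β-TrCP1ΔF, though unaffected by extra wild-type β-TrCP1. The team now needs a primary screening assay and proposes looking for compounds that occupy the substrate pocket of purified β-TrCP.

Knock out both β-TrCP paralogs in the liver cells before committing to the screen. Measure LDL uptake with wild-type adaptor, motif mutant and empty vector in the original line, the knockout and a receptor add-back. Express uptake relative to vector within each line, and track surface and total LDL receptor separately.

The outcome selects the assay. When knockout leaves the adaptor no more effective than its mutant, and add-back revives it, β-TrCP is a justified target. When the adaptor keeps its advantage, identify other motif binders or screen directly for uptake.

The team's present data cannot make this choice. Replacing the serines and parking a fragment on them both deny access to the same motif, and harmless wild-type overexpression does not identify its working partner. A whole campaign could thus yield excellent β-TrCP binders that leave the adaptor active.

Equally, the target should not be dropped because activity survives siRNA, which leaves some receptor behind. Experience here rests on one viral protein, with mixed findings between laboratories, so validate in the cells intended for screening.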